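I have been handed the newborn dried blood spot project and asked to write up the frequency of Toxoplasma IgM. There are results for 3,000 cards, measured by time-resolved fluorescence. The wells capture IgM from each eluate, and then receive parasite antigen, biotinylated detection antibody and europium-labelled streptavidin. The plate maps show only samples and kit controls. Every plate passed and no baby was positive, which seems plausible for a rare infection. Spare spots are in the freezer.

These counts come from a chain: captured IgM holds antigen, antigen holds detection antibody, and its biotin holds the labelled streptavidin. I get background if the baby has no specific IgM, and I get the same background if a link breaks. If the kit controls are biotinylated IgM, they skip the middle links and would pass regardless. I don't know how common that design is, and the rarity of infection tells me nothing about whether our reagents worked.

So I will mark the results as unverified and postpone the estimate. Leaving false positives aside, what I observe is the true frequency multiplied by sensitivity, and our sensitivity might be zero.

I'll start by asking what is in the control vials. Without a clear answer, I'll compare complete wells with wells lacking antigen and detection antibody. Counts that stay high would reveal a bypass.

Before using precious spots, I'll try each lot on 8 to 10 known sera, from negative through weak to strong, prepared as dried blood spots. Ideally I'll run a proven lot alongside and compare twofold dilution endpoints. That is only a screen, too small to measure sensitivity.

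The retest matters most. Every plate gets a negative and an independently confirmed, dependably weak Toxoplasma IgM specimen, eluted like the cards. If that specimen isn't positive, I discard the run. A good result today cannot vouch for the old plates, so the babies' spots must be rerun too, here or at a reference laboratory.

I'll chart the weak specimen's counts and cutoff ratio by run and lot, with limits at the good-run mean plus or minus three standard deviations. Should a lot fail, I'll exchange single reagents with a working one, purely to find the fault, then inform the supplier and revalidate any replacement.

Even then, my write-up must acknowledge that an infected baby may have no detectable IgM at birth.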